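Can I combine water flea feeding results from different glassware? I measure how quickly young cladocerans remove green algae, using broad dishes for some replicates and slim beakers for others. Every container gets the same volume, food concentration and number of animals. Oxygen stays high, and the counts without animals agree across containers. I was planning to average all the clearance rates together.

Keep them separate, because shape changes grazing itself. At equal volume, cladocerans in deeper, narrower water tend to rest more, swim more slowly and clear less. Your oxygen readings and blanks cannot reveal a change in the animals' behaviour.

Divide water depth by internal diameter for each container, and use one ratio in future, even across volumes. Matching depth alone fails, because widening generally raises clearance, whereas deepening lowers it. The evidence covers only young Daphnia and Moina in small vessels, so run your two shapes side by side to measure your own difference.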